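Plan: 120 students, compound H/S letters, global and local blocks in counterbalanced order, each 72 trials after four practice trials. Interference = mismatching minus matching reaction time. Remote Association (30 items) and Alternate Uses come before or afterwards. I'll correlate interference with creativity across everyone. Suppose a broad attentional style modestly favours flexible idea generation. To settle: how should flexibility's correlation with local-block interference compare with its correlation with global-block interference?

I need to start with which level is intruding in each block. In local blocks, students report the small letters, so interference comes from the large letter. A broad attentional style should make that letter harder to ignore. In global blocks, interference comes from the small letters, which a broad style should make easier to ignore.

Could general distractibility or slowness obscure this? Either would inflate both interference scores and push their correlations with flexibility in the same direction. It would have to be related to flexibility about as strongly as breadth is to reverse an individual sign, and even then the contrast between blocks should largely survive.

I take measurement noise more seriously. With about 36 trials per condition and a trial-to-trial spread of roughly 100 ms, each interference score has an error near 24 ms, perhaps as large as the real differences between students. An underlying correlation of 0.3 could therefore shrink to roughly 0.15 or 0.2. Because the large letter usually dominates, global-block interference may also vary less and correlate more weakly still. That reduces the sizes without reversing the ordering.

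So I expect flexibility to correlate more positively with local-block interference: a small positive correlation there, and a weakly negative or near-zero one with global-block interference. I would score flexibility as the number of Alternate Uses categories and test the difference between the two dependent correlations directly. With 120 students, each has a 95% margin of roughly 0.18, so the predicted pattern could appear without reaching significance.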